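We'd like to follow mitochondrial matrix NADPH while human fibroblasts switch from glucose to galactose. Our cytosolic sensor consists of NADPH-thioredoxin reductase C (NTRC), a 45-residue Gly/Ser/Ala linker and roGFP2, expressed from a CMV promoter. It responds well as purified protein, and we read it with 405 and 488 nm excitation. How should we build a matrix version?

Your sensor has so far worked only where it needed no transport, and now it must cross membranes. A cell can make a protein, complete with the right address, and still fail to deliver it, because delivery also depends on the cargo and the cell's condition. In isolated leaf cells kept dark, for instance, a protein bound for the chloroplast's internal membranes can stall in the surrounding fluid, probably for want of a light-driven proton gradient.

Your cargo has a known difficulty of its own. With the 45-residue linker, it stays in the cytosol despite a mitochondrial presequence. You would record cytosolic NADPH and could miss a change confined to the matrix.

Shorten the linker before spending time on stronger presequences or different linker compositions. A 30-residue version reaches mitochondria and responds to NADPH just as well, though nobody knows why it travels better. Join the ordinary cytochrome c oxidase subunit 8 presequence, NTRC with both catalytic domains, a 30-residue Gly/Ser/Ala linker and roGFP2, in that order. Order the original length alongside, with the same presequence, and image both against a mitochondrial marker. Take the version that localizes and keeps its NADPH response into your galactose experiment.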